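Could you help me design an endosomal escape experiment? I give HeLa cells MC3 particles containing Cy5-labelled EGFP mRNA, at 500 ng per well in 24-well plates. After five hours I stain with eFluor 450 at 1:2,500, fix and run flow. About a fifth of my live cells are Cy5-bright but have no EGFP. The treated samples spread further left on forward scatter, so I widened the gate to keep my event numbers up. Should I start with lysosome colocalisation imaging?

The leftward spread that made you widen the gate is the important detail. MC3 particles can damage HeLa cells within hours, lowering forward scatter with little change in side scatter. Such cells stay particle-bright and make almost no protein. Under your staining conditions, expect eFluor 450 to miss roughly half of them, while propidium iodide (PI) and Annexin V should detect nearly all. Hold off on imaging until you have done the following.

1. In your existing files, exclude debris and doublets and replace the wide gate with two, using untreated cells to position the main one. Back-gate the Cy5-positive, EGFP-negative events. If most land in the left-hand gate, damage is your leading explanation.

2. Repeat the treatment without fixation. Stain with PI at 5 µg/mL plus titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, at room temperature and shielded from light. Dilute in binding buffer, skip the wash and acquire. If Cy5 or EGFP interferes, stain parallel wells treated with unlabelled particles carrying non-fluorescent mRNA.

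3. Stain another treated aliquot with eFluor 450. Evidence for its shortfall doesn't extend beyond this line and dilution, so a different concentration or dye might work. Trust it alone only once it matches PI/Annexin V on particle-treated cells. A heat-killed sample won't show that.

4. Redefine live as main-gate and stain-negative, and classify the stained, left-shifted cells as damaged or dying. Their share of your previous live gate is (d − e)/(1 − e), where d is their fraction of singlets and e is the fraction eFluor removed. Hypothetical values of 0.34 and 0.17 give about 20%, enough to explain your whole observation.

5. Present frequency, Cy5, EGFP and absolute counts for both populations at every dose and time, so that toxicity and cell loss remain visible.

If Cy5-positive, EGFP-negative cells persist in the healthy population, those are the ones to study for delayed expression or poor escape.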